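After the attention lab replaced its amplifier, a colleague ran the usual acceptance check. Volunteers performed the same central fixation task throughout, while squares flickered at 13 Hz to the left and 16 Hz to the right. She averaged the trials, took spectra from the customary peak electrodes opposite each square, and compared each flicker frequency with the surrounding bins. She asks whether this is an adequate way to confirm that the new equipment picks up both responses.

Her approach is sound. Relying on peak electrodes would be risky if she were contrasting attention to the left and right, since the modulation can appear on the stimulus's own side while the response peaks opposite it. That question would warrant a scalp-wide cluster permutation test. Here attention stayed at the centre throughout, so there is no attention difference to locate. Detection is best checked where the signal is strong. She should keep her electrodes and accept the check if each frequency stands clearly above its neighbours.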